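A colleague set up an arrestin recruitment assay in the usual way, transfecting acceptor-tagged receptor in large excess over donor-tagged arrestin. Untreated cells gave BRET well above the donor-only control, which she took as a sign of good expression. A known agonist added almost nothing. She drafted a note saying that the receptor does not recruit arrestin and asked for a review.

Such data can arise when abundant, spontaneously active receptor has already captured the arrestin, so her conclusion is premature. She should leave arrestin DNA constant and step receptor DNA down about a thousandfold, to far less than the arrestin amount, replacing it with empty vector. At each step she should compare saturating agonist and an inverse agonist with vehicle. An inverse agonist decrease that gives way to an agonist increase would confirm the explanation. Her agonist experiments then belong at the level with the strongest repeatable increase.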